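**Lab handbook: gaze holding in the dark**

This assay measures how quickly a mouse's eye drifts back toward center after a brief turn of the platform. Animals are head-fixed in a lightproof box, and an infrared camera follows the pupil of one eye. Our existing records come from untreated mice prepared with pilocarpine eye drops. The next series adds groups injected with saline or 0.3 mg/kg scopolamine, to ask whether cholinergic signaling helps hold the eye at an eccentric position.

1. **Add brimonidine 0.2%/timolol 0.5% (Combigan) to the pilocarpine.** Pilocarpine contracts the iris sphincter through muscarinic receptors, which scopolamine blocks, so the pupil can remain too wide to track. Carbachol or extra pilocarpine faces the same blockade, with more risk of systemic effects. Brimonidine, an alpha-2 agonist, reduces noradrenaline release and so weakens the opposing dilator muscle.

2. **Give both preparations at every session, including baselines and saline controls.** Otherwise, a change in drift caused by the drops will be attributed to scopolamine.

3. **Pilot the schedule in scopolamine-treated mice in darkness.** Put 1–2 μL of brimonidine/timolol on the recorded eye at injection, followed five minutes later by 1–2 μL of 1–2% pilocarpine. Wick off the excess each time to limit absorption, and record about 15 minutes after the second drop. This schedule is an unvalidated starting point.

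4. **Use the lowest dose that sustains tracking, and aim to finish within 90 minutes of injection.** Dilation starts within minutes and persists throughout this window, so waiting will not help.

5. **Log pupil diameter and correct the calibration for it.** The same drops can leave groups with different pupil sizes, which biases estimates of eye position.

6. **Monitor alertness and temperature.** Brimonidine can sedate, and timolol can slow the heart. Compare the combination with pilocarpine alone in saline-injected mice to reveal effects on eye movements.

7. **Check vestibulo-ocular gain at matched times.** Divide eye amplitude by platform amplitude. At 0.2–1 Hz and a peak of 25°/s, expect roughly 0.5–0.9 in controls. Scopolamine can halve this despite good tracking, and retesting alone can lower it by about a tenth.

The advantage over pilocarpine alone rests on reported experience, and each ingredient's contribution is unknown. Confirm the benefit for this assay by measuring pupils under both regimens during the pilot.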